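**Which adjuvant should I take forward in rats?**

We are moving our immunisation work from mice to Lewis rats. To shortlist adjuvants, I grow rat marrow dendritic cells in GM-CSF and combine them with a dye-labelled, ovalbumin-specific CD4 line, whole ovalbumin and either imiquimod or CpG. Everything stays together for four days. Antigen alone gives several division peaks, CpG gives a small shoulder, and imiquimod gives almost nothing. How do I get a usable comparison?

Most people would first add IL-2, or suspect nitric oxide and add a synthase inhibitor. Neither does much in the equivalent mouse culture. There, TLR7 and TLR9 agonists induce prostaglandin E2 (PGE2) alongside nitric oxide, and substantial rescue requires blocking both. A failed single-inhibitor test therefore does not clear nitric oxide. Rat cells need their own validation, which this layout provides.

1. Prepare vehicle, imiquimod and CpG wells, each with and without 25 μg/ml ovalbumin. Antigen-free wells matter because TLR7 stimulation can cause T cell death without antigen.

2. At plating, divide every condition among solvent, 40 μM L-NMMA, 10 μM indomethacin to block cyclooxygenase, and the two drugs together. This is the essential comparison. Treat these mouse doses as starting points.

3. If you know your line's peptide, include a drug-free series starting at 0.1 μM. A stronger stimulus may distinguish agonists that both flatten the protein response.

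4. Sample supernatants on day three or four. Use the Griess assay for nitrite and ELISAs for PGE2 and rat IFN-γ.

5. Record dye dilution, live counts and the dead CD4 fraction on day four. If recovery is partial, adjust the drugs against the remaining nitrite and PGE2.

6. Calculate the agonist-plus-antigen response divided by the antigen-only response under the same drug treatment, since the drugs can lift that baseline too.

Much better recovery with both drugs would support the same mechanism in your rats. That arm then estimates stimulation, while the solvent arm, deaths and mediator levels describe suppression.

Keep both results when shortlisting. An agonist that excels after rescue can still expand fewer cells in animals than one inducing less nitric oxide and PGE2. Support for that association is slim and comes from mice, so check expansion in rats around day eleven after immunisation, keeping the inhibitors for culture use only.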